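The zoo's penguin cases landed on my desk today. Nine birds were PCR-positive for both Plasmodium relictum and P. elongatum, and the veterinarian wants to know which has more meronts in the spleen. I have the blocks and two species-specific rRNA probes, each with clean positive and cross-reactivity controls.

Ordinarily I would divide each count by their sum, but probes with clean controls can still miss meronts in mixed infections, and that division conceals the loss. I need an independent total for every penguin, so I'll stain a section with a genus probe between the two species sections. Matching regions will give me densities A for relictum, B for elongatum and G for the genus. If A + B falls short beyond sampling variation, I'll report 1 − (A + B)/G as unassigned. I'll then name a predominant species only if its own density clearly exceeds half of G.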